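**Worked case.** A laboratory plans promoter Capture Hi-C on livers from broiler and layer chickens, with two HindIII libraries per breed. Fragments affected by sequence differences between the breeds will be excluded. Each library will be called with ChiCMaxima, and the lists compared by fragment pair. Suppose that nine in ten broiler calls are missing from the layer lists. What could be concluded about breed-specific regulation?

Variants that alter digestion or mapping would be the usual concern, but the affected fragments are excluded. The comparison, however, defines each feature by its single highest point. When a broad signal is sampled lightly, that point wanders from sample to sample.

Here a loop common to both breeds may be assigned to neighbouring fragments and counted as specific to each, exaggerating their divergence.

No breed difference follows from this figure alone. Even replicates can match exactly on fewer than a tenth of ChiCMaxima calls, or about half of GOTHiC calls, which are not thereby better. Reports are inconsistent, so the effect needs checking in chicken.

Within each breed, measure the gap from every call to the nearest one for that bait in the other replicate. Select a tolerance from these gaps, starting at 20 kb, and apply it both within and between breeds. Pursue contacts supported in both libraries of one breed and neither of the other, inspect their normalized profiles, and describe them as candidate regions, since individual enhancers are unresolved.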